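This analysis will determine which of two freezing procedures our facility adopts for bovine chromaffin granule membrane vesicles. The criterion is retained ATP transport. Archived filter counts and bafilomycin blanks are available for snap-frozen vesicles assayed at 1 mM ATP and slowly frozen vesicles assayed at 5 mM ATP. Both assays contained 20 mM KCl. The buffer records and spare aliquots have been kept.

ATP differs fivefold between the groups while chloride is fixed. Because optimal chloride increases with ATP, 20 mM is probably near the peak for the slowly frozen samples but about four times the optimum for the others. Correcting for substrate alone could misattribute inhibition to freezing damage, so the archived counts will not decide the ranking.

We will reassay both groups at both ATP concentrations with 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. After subtracting matched blanks, we will locate each peak directly, since the expected positions are approximate. The procedures will be ranked by peak uptake per milligram of protein at equal ATP.

Reactions will use magnesium acetate, gluconate for salt balance, and creatine phosphate with creatine kinase. Archived runs containing added sulfate, phosphate or phosphoenolpyruvate will be flagged, because each inhibits transport.

Low uptake at high chloride will not count as evidence of leaky membranes, since it occurs with most of the potential intact. We will assess potential separately with oxonol V.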